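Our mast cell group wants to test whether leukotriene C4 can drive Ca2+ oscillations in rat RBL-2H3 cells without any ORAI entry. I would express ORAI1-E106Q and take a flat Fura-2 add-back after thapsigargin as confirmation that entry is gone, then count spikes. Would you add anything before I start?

Add a no-entry comparison to the leukotriene recordings. With carbachol, E106Q leaves HEK293 cells oscillating despite a flat add-back, yet largely stops HSG salivary cells. ORAI1 knockdown causes rundown in your system, but the mutant needs its own test.

Record controls and confirmed expressers for 15 minutes, with and without 5 µM Gd3+. To establish that this check works in your cells, require initial spikes throughout and rundown in treated controls. If Gd3+ reduces late mutant spiking, call the block partial. Call it complete only if mutants fade like treated controls and Gd3+ contributes nothing more.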